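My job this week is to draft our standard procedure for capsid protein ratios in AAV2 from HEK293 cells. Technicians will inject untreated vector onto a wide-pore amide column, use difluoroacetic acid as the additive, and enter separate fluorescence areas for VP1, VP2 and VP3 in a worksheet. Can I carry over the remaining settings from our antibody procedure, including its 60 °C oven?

I can't copy that oven setting. At 60 °C, VP1 merges partly into VP2 and loses area to it, so VP1:VP2 drops by around half and the ranking can flip, however repeatable the peaks look. Compromising at 45 °C would still cost about a quarter. At 25 °C they come almost completely apart. My hunch is that the cooler column holds them more firmly in its watery layer, though I could as easily bet on a change in folding. I'll specify 25 °C and have technicians confirm it before injecting.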